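Dear colleague,

When does a weak response deserve belief? Bacteria inside tubing implanted under a mouse's skin can survive an otherwise effective antibiotic, probably because tissue blocks the openings. Splitting the tubing beforehand can reveal the drug's activity.

A transporter protein can also seem partly resistant to a chemical that attacks it from inside the cell. Too little crosses the membrane, and sufficient detergent removes the apparent resistance. Each response reflects delivery as well as biology.

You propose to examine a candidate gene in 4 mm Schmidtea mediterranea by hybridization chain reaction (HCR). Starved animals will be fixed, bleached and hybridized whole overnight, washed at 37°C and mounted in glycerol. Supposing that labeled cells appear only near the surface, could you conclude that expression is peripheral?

Your negative would lie exactly where delivery is hardest, and such places can look empty even when they are not. Outer tissue is your plug or membrane, and probes are your drug. You could wrongly deny a whole interior population.

Unlike the tubing, your worm should stay whole. After bleaching, give it DEEP-Clear S1 solution for 30 minutes at 37°C. This probably loosens tissue, and markedly improves deep labeling and brightness. Proteinase K offers mainly the former, and nothing beyond S1. Room-temperature probe washes roughly triple signal, though they need a biological negative. Stay with glycerol, since Scale S4 erases the fluorescence. Call expression peripheral only if a known deep transcript labels well in those same planes.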